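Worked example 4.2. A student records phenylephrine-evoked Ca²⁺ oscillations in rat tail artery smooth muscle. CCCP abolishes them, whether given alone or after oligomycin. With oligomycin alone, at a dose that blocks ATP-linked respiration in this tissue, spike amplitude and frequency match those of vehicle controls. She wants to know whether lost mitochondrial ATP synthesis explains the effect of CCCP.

When oligomycin also suppresses oscillations, it may act through reactive oxygen species (ROS). Evidence varies between laboratories, so that outcome calls for measuring ROS and testing each drug with a mitochondrial antioxidant. Here, however, oligomycin suppresses nothing, leaving no inhibition for an antioxidant to relieve.

Read the control as usual. Calculate inhibition as 1 − after/before for each animal and compare treatments with vehicle. Oscillations survive synthase blockade, so lost ATP synthesis is an unlikely explanation. CCCP still works when oligomycin prevents synthase reversal, so it probably acts through depolarization.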